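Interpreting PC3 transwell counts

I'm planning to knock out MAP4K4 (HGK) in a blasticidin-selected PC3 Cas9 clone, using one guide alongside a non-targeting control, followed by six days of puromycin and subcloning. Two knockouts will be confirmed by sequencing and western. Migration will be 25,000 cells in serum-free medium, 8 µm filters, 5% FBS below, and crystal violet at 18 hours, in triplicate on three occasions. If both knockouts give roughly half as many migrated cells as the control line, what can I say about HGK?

If I imagine this conclusion proving wrong despite good sequencing and westerns, I look first at the shared guide. Both knockouts could carry the same off-target mutation, which neither check would see. But a well-chosen guide would have to cut another site efficiently in both clones, and that site would have to matter enough to halve migration. That seems much less likely than an effect of HGK, a kinase with established roles in adhesion turnover and motility.

Could I simply have picked two slow subclones? PC3 is heterogeneous, but starting from one Cas9 clone removes much of that variation, and agreement between two knockouts reduces the concern further.

I also consider growth, since crystal violet only shows how many cells are there. With a doubling time of roughly a day or more and a serum-free start, 18 hours is too short for a plausible growth difference to give a twofold gap.

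I would say that HGK knockout reduces migration towards serum by about half in this PC3 background, supporting HGK as a contributor to motility. I would state that one guide was used, with rescue or a second guide as the next confirmation. The result doesn't address invasion or whether kinase activity is required.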